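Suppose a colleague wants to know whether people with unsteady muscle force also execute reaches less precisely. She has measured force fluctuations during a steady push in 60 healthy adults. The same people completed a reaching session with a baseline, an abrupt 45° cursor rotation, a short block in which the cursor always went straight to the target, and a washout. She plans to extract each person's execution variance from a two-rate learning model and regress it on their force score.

Her regression is only as good as that variance. Fast planning noise appears to grow with the fast state, and a constant-noise fit can inflate execution variance by something like half while matching the learning curve. The inflation can differ between people, so her slope could partly reflect how they learn.

First, write hand angle as y = cᵀx + v, where x holds the slow and fast states, c = [1, 1]ᵀ, and Var(v) = σ². With required compensation u,

x_next = Fx + bu + gv + w,

Cov(w) = Q = diag(s², s² + κ²x_f²).

That κ term is the essential addition. With feedback, F = A − bcᵀ and g = (q − 1)b. Here A is diagonal retention, b holds error sensitivities, and q, fitted between zero and one, is the anticipated fraction of execution noise. In her straight-to-target block, F = A, g = qb and u = 0.

Second, maximize each person's likelihood, tracking predicted mean m and covariance P:

S = cᵀPc + σ², with y ~ N(cᵀm, S),

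K = (FPc + gσ²)/S,

m_next = Fm + bu + K(y − cᵀm),

P_next = FPFᵀ + Q + σ²ggᵀ − SKKᵀ.

Approximate x_f² by m_f² + P_ff, and set K = 0 for missing reaches.

Third, compare AIC with two κ = 0 models, whose execution variances are σ² and σ² + λ²(previous error)².

Fourth comes the more telling check. Subtract each noise-free trajectory from the data, compute variance and lag-one autocovariance in 21-trial windows, and average over people. Do the same to simulations from every model. Either changing noise source raises early variance, but planning noise lingers and raises autocovariance, while execution noise provokes reversals and lowers it. Error-dependent execution noise also predicts a washout variance spike. She needs this check because the evidence for scaling is modest, and she should remember that fast planning noise may include conscious re-aiming.

Finally, simulate and refit under each model to gauge precision and bias. If scaling wins, she reports σ², s², κ, q and trial-averaged fast planning variance, and regresses that σ² on the force scores.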